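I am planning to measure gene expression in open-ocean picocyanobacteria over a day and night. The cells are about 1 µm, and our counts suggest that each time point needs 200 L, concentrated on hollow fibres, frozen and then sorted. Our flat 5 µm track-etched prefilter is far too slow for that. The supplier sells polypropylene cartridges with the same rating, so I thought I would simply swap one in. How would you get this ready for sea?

I would begin with a pleated polypropylene cartridge rated at 35 µm. Matching the old number seems safe, but ratings do not carry over from etched holes to fibre mats, which snag small cells internally. Even 20 µm, pleated or otherwise, may leave you only half to two thirds of your cells. At 35 µm, yield can be close to the membrane's, though that rests on little evidence and needs checking on your equipment.

Before buying many, dilute a culture in seawater medium and process replicate batches at your intended flow, alternating cartridge and membrane. Use flow cytometry and measured volumes to get total cells before and after the complete process. Divide after by before, then divide the cartridge's result by the membrane's. Anything clearly below one means trying a more open grade. Follow up with 200 L of natural seawater, as loading may change retention.

Expect extra plankton, and rely on sorting for purity. At sea, put a bubble trap before the 0.2 µm concentrator and flash-freeze within about 20 minutes of starting. Keep an unprocessed control, because handling shifts some transcripts, and sort rapidly into tubes on dry ice.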